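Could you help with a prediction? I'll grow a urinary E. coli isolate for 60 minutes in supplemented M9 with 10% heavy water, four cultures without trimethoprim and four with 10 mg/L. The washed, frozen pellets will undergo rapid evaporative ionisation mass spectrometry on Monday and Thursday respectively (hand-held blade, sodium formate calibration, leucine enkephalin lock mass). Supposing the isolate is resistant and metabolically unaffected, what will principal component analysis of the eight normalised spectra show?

I'll first work out what differs biologically. An hour in supplemented M9 allows roughly one doubling, so about half the lipid will be new, carrying perhaps two to four deuteriums per molecule. That is a substantial signal, but if the isolate is unaffected, both groups have it equally. Washing removes most trimethoprim, and its mass of about 290 lies well below the phospholipids. The true difference is essentially zero.

What catches my attention is “respectively”: all untreated pellets run on Monday and all treated pellets on Thursday. Calibration and lock mass correct the mass axis, while normalisation corrects overall signal. None corrects relative intensities altered by inlet fouling, blade condition, burn depth or background. As a rough estimate, these could move individual peaks by several to tens of percent between sessions. They need only rival the scatter within a session to shape a leading component, because they move many peaks together and no treatment effect competes. Three extra days frozen should matter much less.

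I therefore expect the eight spectra to fall into two groups of four, probably along the first or second component, looking like a trimethoprim response but reflecting the measurement day. An unusually stable pair of sessions could give overlap, but separation here could wrongly suggest susceptibility. I would run all eight in one session in interleaved order, or two from each group on each day, with a pooled reference pellet. Treated and untreated spectra should then intermingle within each session.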